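How far does a marker's reputation travel? The mouse line Aldh1l1-CreERT2 is known for deleting genes in astrocytes, which support neurons in the brain. In the tongue it also acts in Schwann cells, which wrap nerves, so their effects can be misassigned.

Similarly, a genetic switch described as brain-specific in flies can reach the nerve cord. A fall in sleep after its activation, easily read as the brain compensating for earlier oversleeping, probably originates there. Each label seems exclusive until someone looks elsewhere.

**Exercise**

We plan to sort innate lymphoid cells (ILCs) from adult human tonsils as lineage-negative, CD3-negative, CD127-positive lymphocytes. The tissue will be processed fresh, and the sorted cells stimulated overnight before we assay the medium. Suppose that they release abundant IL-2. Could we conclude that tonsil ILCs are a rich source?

**Solution**

Not yet, because one selection rule supplies the cells' identity, and anything else that passes it lends them its properties. CD127 corresponds to the genetic tools, and T cells with little surface CD3 to the overlooked Schwann cells or cord. Their IL-2 could be mistaken for an ILC product.

In Rorc fate-mapping mice, T cells can be roughly 40–80% of a reporter-positive ILC gate despite CD3 and TCRβ exclusion, so CD5-positive cells must be removed. For tonsil this is a suspicion, and some human ILCs express CD5 themselves. Stain CD5 in its own channel, sort both fractions, and compare their IL-2 output and T cell receptor transcripts against known T cells. Transcripts alone don't prove identity, so test for receptor rearrangement too. Adopt the exclusion if the CD5-positive fraction proves to be mainly T cells.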